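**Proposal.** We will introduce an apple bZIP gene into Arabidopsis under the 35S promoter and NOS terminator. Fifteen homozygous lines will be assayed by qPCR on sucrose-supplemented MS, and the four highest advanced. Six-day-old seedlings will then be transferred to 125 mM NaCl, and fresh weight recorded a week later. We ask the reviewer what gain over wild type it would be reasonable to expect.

**Review.** No figure can be given, partly because the design certifies its lines under one regime and depends on them under another. "Constitutive" describes a promoter's usual behaviour. The amount of RNA also depends on degradation, and stress can disturb either side of that balance.

Should the apple transcript decline after transfer, the seedlings would spend the decisive week with much less of it than the screen implies. The weight gain would understate what the gene can do, perhaps to the point of showing nothing. Evidence for this is limited, so I regard it as a possibility to be measured.

The proposal should acknowledge that salt can strip a high-expressing 35S line of much of its transcript. Please assay all fifteen lines and wild type on both salt and control plates, one day after transfer and again late in the week. Use at least three independent pools and references shown to be stable in salt. Advance the four lines with the highest stressed expression, and report retention beside fresh weight. If independent lines all decline, test an unrelated reporter with the same promoter and terminator. Only if that stays steady should you look for candidate microRNA sites to recode, and any new lines should again be selected on salt.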